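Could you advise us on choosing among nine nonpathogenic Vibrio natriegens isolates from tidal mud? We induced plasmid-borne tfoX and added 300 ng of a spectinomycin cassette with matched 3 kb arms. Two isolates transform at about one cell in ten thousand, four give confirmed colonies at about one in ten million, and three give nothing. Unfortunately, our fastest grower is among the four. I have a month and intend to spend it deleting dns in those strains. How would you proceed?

Frequencies under tfoX induction also reflect how much QstR each isolate makes, because DNA uptake needs both regulators. Start your month with a plasmid swap. Retest the four weak isolates and one strong control with empty vector, tfoX and an inducible tfoX-qstR operon, keeping your donor unchanged and comparing replicate log frequencies. A rise of perhaps a hundredfold would implicate QstR, though precedent is slim. Expect little from the control, and give the three negatives low priority. Return to dns if transformation stays poor despite normal quorum sensing and competence gene induction.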